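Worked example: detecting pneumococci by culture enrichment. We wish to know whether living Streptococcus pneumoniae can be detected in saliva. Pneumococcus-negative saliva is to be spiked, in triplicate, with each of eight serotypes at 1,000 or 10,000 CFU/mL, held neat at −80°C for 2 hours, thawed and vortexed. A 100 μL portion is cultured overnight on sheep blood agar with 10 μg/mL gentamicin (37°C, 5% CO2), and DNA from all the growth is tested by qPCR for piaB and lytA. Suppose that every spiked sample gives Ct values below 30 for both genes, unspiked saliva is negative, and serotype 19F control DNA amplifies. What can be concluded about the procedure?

Let's follow a pneumococcus through. It enters saliva, freezes for two hours and thaws once. Without cryoprotectant it may be injured, although salivary proteins and mucins offer some protection. We plate about 100 or 1,000 original CFU, so we would need roughly 99% killing to start losing the lower dose altogether. That is unlikely from one freeze, and every sample was positive. A survivor then lands on blood agar, tolerates the gentamicin that suppresses many competitors, and multiplies overnight.

Could we be detecting only DNA from dead cells? Without growth, we would have roughly hundreds of genomes on the low-dose plate, and only a small fraction would reach each reaction. We would expect Ct values around the mid-thirties or no signal. Values consistently below 30 therefore point to multiplication, while the negative unspiked saliva argues against resident streptococci supplying the two targets.

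We can conclude that the procedure detects living pneumococci of all eight serotypes in this saliva at levels down to the tested 1,000 CFU/mL, even after one brief freeze. It does not tell us the percentage that survived or the lowest detectable concentration.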